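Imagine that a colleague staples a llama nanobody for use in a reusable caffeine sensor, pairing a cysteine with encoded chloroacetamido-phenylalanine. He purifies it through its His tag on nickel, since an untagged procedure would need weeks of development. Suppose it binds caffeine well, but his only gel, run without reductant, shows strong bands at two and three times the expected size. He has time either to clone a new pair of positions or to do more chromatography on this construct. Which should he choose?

He should stay with this construct and, after one diagnostic gel, spend the time on chromatography. Moving the staple now would blame the positions for something that may depend on the preparation.

Chains that still have a free cysteine and an unreacted electrophile can bond to each other. Stapled myoglobin can give dimers and larger species after His tagging and nickel purification even when the site is good. Nobody knows why that route gives more of them, and the observations are few, so the same behavior in a nanobody is a risk that he needs to check.

His present gel cannot distinguish those links from disulfides. He should run the eluate and the unstapled nanobody side by side, with and without reductant. If reduction removes the upper bands, they are disulfides, and he should adjust the redox conditions while preserving the nanobody's native disulfide.

If the bands remain, he should try ion exchange with the tag still on, which avoids weeks of development. A cation exchanger suits a pH below the isoelectric point, and an anion exchanger suits a pH above it, provided that the nanobody is stable there. He can elute with a salt gradient and examine the fractions on a reducing gel. Only if this fails is it worth removing the tag. Should the untagged protein also oligomerize, he can collect monomer by gel filtration or change the electrophile or positions.

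He then needs to show that the monomer is stapled. Closure lowers the mass by 36 Da, but he should pair the spectrum with a gel because one clean peak does not rule out dimer. Binding and thermal stability should be measured on that same material.

If the fully stapled nanobody binds poorly or is too unstable for the sensor, he should drop it. On the present gel alone, he should keep the site and postpone the new cloning.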